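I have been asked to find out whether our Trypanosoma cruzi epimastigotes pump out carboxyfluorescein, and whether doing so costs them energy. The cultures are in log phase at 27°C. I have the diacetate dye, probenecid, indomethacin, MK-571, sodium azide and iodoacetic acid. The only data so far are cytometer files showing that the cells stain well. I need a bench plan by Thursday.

I should run the main assay at 37°C and duplicate it at 27°C. Simply using the culture incubator could give me a false negative. With probenecid, indomethacin or azide, I would expect only a small minority of cells to shift there, against roughly a third to a half when warm. Faster export from warm controls is the likely reason, though loading may change too. The cooler set will describe transport at insect temperature.

1. I will prepare cells in RPMI with vehicle, 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571, the most ABCC-selective of these. I will titrate nearby, since low doses conceal inhibition, while 900 µM indomethacin or 300 µM MK-571 can be toxic over a day.
2. For energy depletion, I will pretreat other cells for an hour with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. They and their controls stay in PBS throughout. I will also compare media with and without glucose.
3. I will load a million cells per tube with 5 µM carboxyfluorescein diacetate for 30 minutes at the assigned temperature, then ice an aliquot.
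4. After spinning at 1,000 × g for 10 minutes, I will resuspend in prewarmed, dye-free medium with the same transport inhibitor and incubate for another 30 minutes at that temperature.
5. I will spin again and keep the cells in PBS on ice until acquisition.
6. For each temperature, I will gate at the matched control's 95th percentile and subtract its positive percentage. From median fluorescence, I will calculate treated divided by control for the inhibition index, and after loading divided by after efflux for the efflux index.

Every 37°C treatment needs a viability check, and the iced aliquots will tell me whether brighter cells merely loaded more. Evidence across strains is thin, so my paired temperatures also test whether warming helps ours. A positive result will justify saying only that the activity is ABCC-like.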